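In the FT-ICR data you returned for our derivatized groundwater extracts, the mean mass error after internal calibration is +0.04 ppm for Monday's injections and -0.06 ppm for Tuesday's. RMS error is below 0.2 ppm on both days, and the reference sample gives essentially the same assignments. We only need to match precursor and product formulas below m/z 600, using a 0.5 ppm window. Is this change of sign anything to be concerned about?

No, the change of sign is nothing to worry about. Internal calibration leaves a small residual that can fall on either side of zero, and means of +0.04 and -0.06 ppm both indicate a well-centered calibration. The 0.10 ppm difference between days amounts to just 0.06 mDa at m/z 600, where your tolerance is 0.30 mDa. The RMS error already includes those offsets, and the agreement on the reference sample shows that they aren't affecting assignments in practice.

Go ahead and combine the two days, keeping the window at plus or minus 0.5 ppm. There is no need to recalibrate or reinject. Even at an RMS of 0.2 ppm, roughly normal errors would put about 99% of correct assignments inside that window, with the misses mostly among weak peaks.

The one practical tip is to assign formulas in each spectrum first, then pair precursors and products by the expected formula difference. Subtracting two measured masses combines the errors of both, giving up to about 0.28 ppm RMS, so the same window would reject more true pairs. Use identical element limits and signal-to-noise thresholds for both days, and make sure the limits allow for the atoms your tag adds, including any isotope label.

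If an individual pair matters to your conclusions and sits near the edge of the window, check its carbon-13 partner and confirm that the product is absent from the underivatized extract. For the methods section, it is enough to report internal calibration, an RMS error below 0.2 ppm and a 0.5 ppm assignment tolerance.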